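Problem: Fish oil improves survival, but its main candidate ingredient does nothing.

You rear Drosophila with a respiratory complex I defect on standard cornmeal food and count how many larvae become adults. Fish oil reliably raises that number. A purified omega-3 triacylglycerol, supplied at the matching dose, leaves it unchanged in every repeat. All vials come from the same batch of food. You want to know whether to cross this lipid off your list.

Crossing it off now could discard a lipid that works. Standard fly food often contains nipagin (methylparaben or Tegosept), an antifungal that can harm mitochondria. If the purified preparation is mildly toxic too, the combined burden on these mutants could cancel its entire benefit. Sharing one batch of food offers no protection, because the preservative can affect treatments differently. The oil may still rescue, and every repeat may give the same false negative.

Test the lipid with and without nipagin before rejecting or reformulating it.

1. List the additives in everything the larvae eat or touch, including collection agar. Flag those that stress mitochondria.
2. Cook food with and without nipagin. On each, test no supplement, purified lipid and fish oil, keeping dose and delivery unchanged. The unsupplemented, nipagin-free group is essential for separating rescue from relief of toxicity.
3. Give healthy larvae all six diets. Even a small survival loss suggests harm that could offset rescue.
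4. Start with at least five independent vials of 25 first-instar larvae per condition, adding more if they vary widely. Use fresh food and record microbial growth.
5. On each food, calculate benefit as supplemented minus unsupplemented survival. Masking is benefit without nipagin minus benefit with it. Estimate its confidence interval using vials as replicates.

If the lipid beats its nipagin-free control, report it as sufficient on that food, and compare it with the oil before crediting it with the whole effect. If omission helps all groups equally, nipagin is harmful but does not explain the discrepancy. If the lipid still fails, examine purity, dose, uptake and combinations.

Evidence for masking is limited to survival in one fly mutant, and combined mitochondrial stress remains an untested explanation. Impurities or microbes could contribute. These steps cheaply check whether masking occurs in your line.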